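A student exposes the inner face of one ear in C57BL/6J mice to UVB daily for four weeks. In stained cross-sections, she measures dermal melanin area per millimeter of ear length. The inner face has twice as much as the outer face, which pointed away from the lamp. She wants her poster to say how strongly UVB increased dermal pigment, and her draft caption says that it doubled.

1. Compare each face and their sum with sham-irradiated mice: how is this done?

Process both groups together. Divide treated by sham means for the inner dermis, outer dermis and their sum, giving confidence intervals.

2. Why is "doubled" unsafe?

Shaded dermis can lose melanin, inflating the ratio. From equal baselines, gaining a third and losing a third also gives twofold. Evidence for this decline is limited, so she should check her outer-face result.

3. What can she claim?

Net gain requires a higher sum. Without shams, she has shown only asymmetry.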